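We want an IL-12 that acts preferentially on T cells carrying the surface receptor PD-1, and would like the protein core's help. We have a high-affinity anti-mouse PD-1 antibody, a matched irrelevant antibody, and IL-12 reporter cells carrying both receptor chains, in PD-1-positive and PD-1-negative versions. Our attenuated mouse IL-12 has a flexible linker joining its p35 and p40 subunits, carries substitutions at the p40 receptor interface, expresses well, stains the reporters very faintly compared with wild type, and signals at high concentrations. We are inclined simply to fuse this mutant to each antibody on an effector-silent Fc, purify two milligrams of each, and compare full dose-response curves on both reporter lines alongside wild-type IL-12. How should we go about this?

The faint staining is the first thing to interpret, because tethering cannot rescue a dead cytokine. Staining requires binding that survives washing, whereas signaling can arise from brief occupancy of relatively few receptors. Our mutant expresses well and signals at high concentrations, so it can still assemble a working receptor. The p40 substitutions should weaken binding to IL-12Rβ1 while leaving the p35 contact with IL-12Rβ2 available, which is the kind of defect that high local concentration can overcome.

Would anchoring supply enough? One molecule confined within about twenty nanometers of its anchor has an effective concentration in the tens of micromolar. Orientation and receptor spacing will reduce the benefit, but PD-1 and the receptor chains diffuse in the same membrane, and the antibody hinge adds flexibility. With picomolar to nanomolar protein in solution, there is ample room for a potency gain on PD-1-positive cells, and no evident reason to screen geometries first.

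We could be misled if the two reporter lines differ in sensitivity, or if fusion itself weakens the cytokine. However, wild-type IL-12 calibrates each line, and the irrelevant fusion carries the same cytokine in the same format. The silent Fc minimizes anchoring through Fc receptors. Real targeting should therefore shift the anti-PD-1 curve leftward relative to the irrelevant fusion only on positive cells, and full curves will show where selectivity fades at high doses.

On the production side, free p40 can form inhibitory homodimers, but linking it to p35 fixes their ratio and favors correct pairing. Good expression of the mutant is encouraging, and two milligrams of a fusion this size is roughly seven to ten nanomoles, enough for many titrations.

We should go ahead as planned, making both fusions, purifying two milligrams of each and comparing full curves on both lines alongside wild type. We can be fairly confident of seeing PD-1-dependent enhancement, and this experiment will tell us its size.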